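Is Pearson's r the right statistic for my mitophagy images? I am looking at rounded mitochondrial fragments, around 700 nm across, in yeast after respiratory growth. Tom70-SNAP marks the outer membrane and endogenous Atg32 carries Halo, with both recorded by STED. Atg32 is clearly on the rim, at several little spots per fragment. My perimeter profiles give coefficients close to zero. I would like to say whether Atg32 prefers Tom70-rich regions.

Reading those values as "no preference" could miss a real association. With few Atg32 molecules, only some of them dyed, your STED profile is dominated by which ones happened to be detected. That shrinks r even when the rim location is obvious.

Pearson's r is fine, but change what you feed it. Move Halo to Tom70, since it usually labels better than SNAP, and keep STED for that channel. Make Atg32-GFP and image it in confocal mode, just before the STED scan.

Try your weakest-expressing condition first and see whether the GFP profiles repeat. This recommendation comes from signal quality, and the bias itself has not been quantified. Your existing strain remains useful for confirming location.

After checking alignment, outline each fragment using Tom70 and correlate both intensities along that line. Plot the coefficients with GFP brightness and circularly shifted controls. Keep culture age and fragment size comparable, and compare touching membranes with free ones. You will only detect preferences at scales above about 250 nm, and faint fragments will remain inconclusive.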